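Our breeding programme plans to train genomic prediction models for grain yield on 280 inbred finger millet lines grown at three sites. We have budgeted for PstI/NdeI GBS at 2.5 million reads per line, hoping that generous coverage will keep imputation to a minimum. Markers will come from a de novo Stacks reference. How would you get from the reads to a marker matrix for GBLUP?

Your generous coverage could work against you if you use cstacks. From around one million reads per line, it loses shared tags in some finger millet libraries made with your digest, and the well-covered tags are the ones that go.

Instead, assemble each line with ustacks, then pool the consensus sequences as artificial FASTQ records carrying the line names. Cluster them with another ustacks run at -m 1, which removes the depth penalty. Begin with one mismatch for these inbreds, checking that alleles merge without fusing the two subgenomes.

Filter at 50% presence, use all-against-all blastn to group tags at least 98% identical, and keep one from each group. Do this before alignment, because redundant tags mask SNPs. At that presence threshold, collapsing can roughly double the SNPs from a finger millet cstacks reference, though you may gain less after ustacks.

The recovered tags are not unusually repetitive in this crop, but their genotypes still need checking. Drop markers that are implausibly heterozygous for inbred lines, and train GBLUP on the rest.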